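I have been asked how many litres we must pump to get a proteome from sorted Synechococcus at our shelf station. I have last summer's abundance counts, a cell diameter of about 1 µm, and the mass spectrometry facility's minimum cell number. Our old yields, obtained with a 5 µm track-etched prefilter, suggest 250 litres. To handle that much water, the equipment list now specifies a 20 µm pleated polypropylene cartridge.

My estimate depends on those yields carrying over, and they may not. Fibres catch cells far below their rating, pleats notwithstanding, so this cartridge could leave me about 40% short. I'll try 35 µm pleated polypropylene, which can deliver as much as the membrane. That rating has limited backing, so I'll pump culture through the complete rig with each filter, in replicate, and divide total cells recovered by total cells supplied. I'll take a cartridge that matches the membrane and confirm it with full-volume seawater. Then litres needed = required cells / (cells per litre × recovery × sorting yield).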